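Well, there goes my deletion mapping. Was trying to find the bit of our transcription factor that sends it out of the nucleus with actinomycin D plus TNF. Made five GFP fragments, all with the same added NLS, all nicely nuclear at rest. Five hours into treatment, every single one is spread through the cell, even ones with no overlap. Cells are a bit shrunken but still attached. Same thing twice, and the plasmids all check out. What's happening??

Your cells are most likely in apoptosis, and their nuclei have become leaky. Actinomycin D plus TNF is a classic way to trigger it, and shrinkage at five hours fits. Caspases damage nuclear pores and transport before cells detach, so unrelated fragments would all spread out. Less likely, the treatment is impairing import through the NLS they share.

Repeat with and without 20 µM Q-VD-OPh or 50 µM zVAD-fmk, added 30 to 60 minutes beforehand. Include the full-length factor and GFP with just your added NLS, look hourly, and stain for cleaved caspase-3. Q-VD is preferable if your cells express RIPK3, since zVAD plus TNF can cause necroptosis.

If GFP-NLS spreads too and the inhibitor keeps everything nuclear, the original exit was probably apoptotic as well. Blot the full-length protein for cleavage before dropping it, especially if it leaves ahead of the control. If GFP-NLS still spreads with caspases blocked and the cells look healthy, suspect a general import defect.

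If the full-length factor still leaves while GFP-NLS stays in, you have something to map, and your five constructs are still usable. Rerun them with the inhibitor at the earliest time the full-length protein moves. Put any fusion under roughly 60 kDa on tandem GFP to limit passive diffusion.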